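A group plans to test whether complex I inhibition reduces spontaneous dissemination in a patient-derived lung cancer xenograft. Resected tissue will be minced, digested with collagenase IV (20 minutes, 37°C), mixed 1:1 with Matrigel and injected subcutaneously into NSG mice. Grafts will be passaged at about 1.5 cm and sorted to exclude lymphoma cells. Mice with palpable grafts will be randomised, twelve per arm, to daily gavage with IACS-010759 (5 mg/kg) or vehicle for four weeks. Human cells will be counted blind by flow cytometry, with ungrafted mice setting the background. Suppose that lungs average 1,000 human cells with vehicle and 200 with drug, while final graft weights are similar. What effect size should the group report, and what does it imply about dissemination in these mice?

If this result were misleading despite clean controls, one place to look would be the making of the grafts. Digestion and subcutaneous passage can select clones, replace human stroma and shift metabolism, and neither vehicle nor ungrafted mice would reveal that. However, it all happens before randomisation, so both arms inherit the same material and it cannot manufacture a fivefold difference. Drift could affect how well the finding carries over to the patient, but your question concerns these mice. The most serious identity error, outgrowth of a human lymphoma, is already addressed by sorting.

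The other step I would examine is the lung count, since ungrafted mice establish false positives but say nothing about missed cells. To explain the result, the drug would have to make four in five otherwise detectable cells disappear during digestion or gating. That is unlikely with a bright human marker, and a large loss of staining should show up as a population sliding towards the gate. Any small background common to both arms would slightly understate the reduction.

There is also the question of what the count represents, because cells must leave the graft, survive in blood, lodge and persist, and may then divide. Similar graft weights argue against a smaller source tumour or general growth suppression as the explanation, although an effect on early growth in the lung could contribute.

The group should report a drug-to-vehicle ratio of 0.20, meaning an 80% or fivefold reduction in mean lung human-cell burden (800 fewer cells), with a confidence interval calculated from the individual mice. This supports the conclusion that IACS-010759 reduces spontaneous dissemination to the lungs in this model without a comparable effect on primary tumour size. The endpoint does not identify which step, from escape to early colonisation, is the sensitive one.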